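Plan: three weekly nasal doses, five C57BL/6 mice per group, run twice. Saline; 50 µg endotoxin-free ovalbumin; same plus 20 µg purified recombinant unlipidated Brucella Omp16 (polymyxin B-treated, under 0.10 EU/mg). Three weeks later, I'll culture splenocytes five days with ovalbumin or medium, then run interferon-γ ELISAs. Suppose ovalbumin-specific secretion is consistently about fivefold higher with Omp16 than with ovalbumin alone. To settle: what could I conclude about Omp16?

What differs between my two ovalbumin groups is everything in the Omp16 tube, so I first wonder about endotoxin. It wouldn't cancel, because the comparator is endotoxin-free. But 20 µg at under 0.10 EU/mg gives less than 0.002 EU per dose, roughly 0.2 pg of LPS. Nasal adjuvant effects generally need nanograms to micrograms, so even a hundredfold underestimate would leave me well short.

The endotoxin assay would miss bacterial lipoproteins, peptidoglycan fragments and nucleic acids. Omp16 is unlipidated, which removes the obvious lipid stimulus, and anything else would have to survive purification in amounts sufficient to drive a fivefold increase. That is possible but unlikely in a preparation this clean. Loss of activity after protease digestion would strengthen the attribution.

Could the cultures simply be making more interferon-γ regardless of antigen? I add no Omp16 to them, three weeks have passed since dosing, and each mouse has its own medium control. General activation should appear in those wells, while the saline group reveals any direct stimulation by ovalbumin. Neither readily explains a larger antigen-specific response.

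I could therefore conclude that unlipidated Omp16 acts as a nasal adjuvant in these mice, enhancing the systemic ovalbumin-specific interferon-γ recall response without needing its lipid anchor. That is consistent with Th1-type priming, although bulk splenocyte secretion doesn't distinguish CD4 from CD8 sources or imply five times as many responding cells. The receptor involved, local mucosal immunity and protection would each need separate experiments.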